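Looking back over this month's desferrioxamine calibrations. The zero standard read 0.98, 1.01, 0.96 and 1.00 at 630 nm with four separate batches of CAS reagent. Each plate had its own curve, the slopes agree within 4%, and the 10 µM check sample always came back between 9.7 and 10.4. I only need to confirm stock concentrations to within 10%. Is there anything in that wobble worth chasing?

No, there's nothing there worth chasing. Your zeros average 0.99 with a coefficient of variation of about 2%, which is very good for four separate batches of CAS reagent. Small differences in dye concentration and well volume would easily account for it, and running a curve on each plate takes care of batch differences anyway.

The check sample is the best guide, and it came back between 3% low and 4% high, comfortably inside your 10% limit. Together with the matching slopes, that says the assay is doing what you need.

Carry on as you are, diluting each stock to land near the middle of the curve and giving it the same incubation time as the standards. Keep the check sample on each plate, and look again only if it starts falling outside about 9.5 to 10.5 µM or drifts steadily in one direction.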